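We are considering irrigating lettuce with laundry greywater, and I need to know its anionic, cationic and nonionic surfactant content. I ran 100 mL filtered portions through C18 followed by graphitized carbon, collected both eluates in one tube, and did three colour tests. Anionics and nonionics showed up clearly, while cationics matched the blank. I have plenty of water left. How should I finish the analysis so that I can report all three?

Readings like these can arise when detergent and fabric softener end up in the same tube. Anionics suppress the cationic colour, probably by pairing with the molecules that should bind the dye, and a severalfold excess can erase it. Cationics can also push a cobalt thiocyanate nonionic reading upward. Your cartridges had partly sorted them, anionics onto C18 and cationics onto carbon, until the shared tube mixed them again.

Extract fresh portions, and elute each cartridge into its own vial with 8 mL of acetonitrile. Dry under nitrogen and take each residue up in a measured 4 mL of ultrapure water. Perform all three tests on both extracts, since some of each class may stray.

For each test, subtract that cartridge's procedural blank, divide by the calibration slope, and multiply by any extra dilution. Multiply by the extract volume, sum the two amounts for each class, and divide by 100 mL.

Evidence for greywater is thin, so spike a replicate of each extract with cationic standard. If little comes back, masking persists, and you cannot call cationics absent.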